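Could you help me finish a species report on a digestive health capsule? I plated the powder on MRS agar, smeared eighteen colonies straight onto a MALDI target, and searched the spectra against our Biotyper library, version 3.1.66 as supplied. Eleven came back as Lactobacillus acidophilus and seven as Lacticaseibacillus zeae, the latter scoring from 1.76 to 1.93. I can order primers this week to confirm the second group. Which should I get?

The usual choice would be primers for L. casei, the closest relative of L. zeae, but that assumes L. rhamnosus would have matched its own thirteen library entries. In direct smears of probiotic isolates it often misses them, and L. zeae at 1.7–2.0 on this library most likely means L. rhamnosus.

Order L. rhamnosus primers known to exclude L. zeae and L. casei. Run those two species and L. paracasei as negative controls, with L. rhamnosus as the positive. Evidence for this pattern is limited, so confirm with an independent assay before renaming your isolates.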